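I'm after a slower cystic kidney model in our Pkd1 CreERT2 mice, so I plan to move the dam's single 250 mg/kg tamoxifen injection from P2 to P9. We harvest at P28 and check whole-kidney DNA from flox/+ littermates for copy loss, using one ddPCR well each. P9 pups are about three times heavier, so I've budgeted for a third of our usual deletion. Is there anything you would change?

Budget for about 1% at P9, because measured deletion can drop much faster than weight rises. That figure is uncertain, so pilot Pkd1 deletion at both P2 and P9 across several litters.

At 1%, your copy ratio moves only 0.005, which noise will swamp. Excised circles can also pass for intact alleles. Add a recombined-junction assay at both ages, calibrate it on known mixtures, and merge 100 ng wells until you reach 100 positives. Run uninduced kidneys alongside. Attribute slower disease to age only if deletion is comparable.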